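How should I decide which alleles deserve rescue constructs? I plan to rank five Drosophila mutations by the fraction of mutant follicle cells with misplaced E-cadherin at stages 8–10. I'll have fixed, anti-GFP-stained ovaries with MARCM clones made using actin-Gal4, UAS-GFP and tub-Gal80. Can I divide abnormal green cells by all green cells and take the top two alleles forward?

Check your denominator first. In one set of such stocks, some follicle cells show apparently leaky GFP from stage 6, for reasons that remain unsettled. Yours may or may not do this. If half your green cells were normal bystanders, a fully penetrant allele would look about half penetrant, and you might discard it.

For each cross, count green cells by stage in experimental females and females lacking only FLP. Keep Gal80 copy number equal, since an extra copy could conceal leak. Match heat shock, temperature, dissection, staining and imaging too. Your fraction is usable wherever controls stay dark and experimental ovaries contain clones.

If controls have green cells, remake the clones using loss of ubiquitin-driven nuclear RFP. Separate ovarioles gently with needles and pipette only after fixation, with 1000 µl tips. Damage can erase both RFP and other staining, so missing E-cadherin cannot confirm genotype. Gentleness only reduces that risk. Reject patches with condensed DNA and diffuse nuclear signals, and look for brighter twin spots outside polar and stalk cells. Then choose your two alleles from those screened counts.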